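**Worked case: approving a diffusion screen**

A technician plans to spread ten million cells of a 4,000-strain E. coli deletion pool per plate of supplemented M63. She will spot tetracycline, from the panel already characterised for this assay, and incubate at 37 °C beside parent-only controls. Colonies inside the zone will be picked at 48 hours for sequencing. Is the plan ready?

A single early reading invites the question of whether slow responders will be mistaken for nonresponders. That error requires true positives that arrive after the deadline. Sulfonamides supply them, because resistant cells remain partly inhibited and can take about a week to form visible colonies.

This drug, however, is a characterised non-sulfonamide, used with the standard organism, medium and temperature. For such drugs, colonies that are going to appear do so within 48 hours.

The plan can run as written. She should pick up to about 48 colonies per plate at two days, and call genes found in at least two separate colonies.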